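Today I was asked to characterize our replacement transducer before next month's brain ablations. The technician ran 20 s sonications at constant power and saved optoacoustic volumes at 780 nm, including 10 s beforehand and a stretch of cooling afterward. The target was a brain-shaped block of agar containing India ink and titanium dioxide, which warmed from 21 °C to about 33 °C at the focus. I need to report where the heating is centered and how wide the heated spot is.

My first question is whether I can trust the largest signal gain. In brain being ablated, I couldn't. Coagulation increases scattering and probably keeps light out of the core, so the focal signal can fall with the power still on. There I would look for interrupted heating curves in shells around the focus.

But this block is agar, ink and pigment. It has nothing to coagulate, and it stayed far below its melting point. Absorption and fluence should be steady, leaving the Grüneisen parameter to raise the signal with temperature. An ordinary gain map is the right tool.

First, I'll take each voxel's baseline median B and convert its signal S to (S − B)/B, masking voxels whose baseline is too weak to divide by.

Second, I'll exclude voxels that drop from the moment heating starts, since they are probably limited-view artifacts, and confirm that an unsonicated corner stays flat.

Third, I'll average the last few frames before switch-off, smooth lightly and report the position of the maximum as the center of heating.

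Fourth, I'll draw profiles through that point, along and across the beam, and measure their full widths at half maximum. Heat spreads during 20 s, so I'll repeat this on early frames and label each width with its time. These will describe the warmed region, which can be broader than the acoustic focus.

Finally, I'll plot the central trace. I expect it to climb, perhaps level off, and decline only after switch-off, which is simply cooling.

I'll leave a note for whoever does next month's tissue work. Labs have had mixed results with the coagulation downturn, so it may not appear on every setup, and they should check it against histology. For this block, I'm going ahead with the peak and its widths.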